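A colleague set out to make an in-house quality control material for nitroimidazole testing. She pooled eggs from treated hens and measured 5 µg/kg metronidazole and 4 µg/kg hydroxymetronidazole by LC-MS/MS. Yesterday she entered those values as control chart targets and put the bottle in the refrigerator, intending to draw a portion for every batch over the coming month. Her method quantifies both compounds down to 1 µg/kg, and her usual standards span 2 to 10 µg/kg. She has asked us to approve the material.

The pool should go into the freezer today. At 4 °C its residues will fall substantially within the month, making sound batches appear to fail. At −20 °C both should last that long. Her internal standards cannot compensate, because they are added after the loss, and freshly spiked egg will continue to look normal.

1. She should remix the pool, assay a portion and freeze the remainder at −20 °C in single-use vials. Today's result should replace yesterday's target, since freezing saves only what is still present.

2. If any material must stay refrigerated, she should forecast each compound separately. After a month, metronidazole would be about 5 × 0.40 = 2 µg/kg and hydroxymetronidazole about 4 × 0.25 = 1 µg/kg. For other periods she can raise each factor to the number of months, although that assumes first-order loss, which is unproven.

3. She should compare the forecasts with her quantification limit. The metabolite would sit right on it, with no room for variation. Refrigerated material would therefore need a more sensitive preparation, such as solid-phase extraction with concentration, and still could not carry a fixed target. Freezing spares her that work.

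4. She should prepare matrix-matched standards that bracket both the starting and the remaining concentrations. Her present curve suits frozen vials. Refrigerated material would need something like 0.5 to 10 µg/kg, using a method validated across that range.

5. After about a week, while she can still change course, she should assay replicate stored portions against fresh standards. Dividing their mean by the initial result gives her own retained fraction. The pool itself is the right test material, as spiked egg may behave differently.

6. She should record storage time and temperature beside every result.

The forecast factors are thinly supported and must never be used to adjust reported values. Keeping vials beyond a month, or refreezing them, requires a further stability check.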